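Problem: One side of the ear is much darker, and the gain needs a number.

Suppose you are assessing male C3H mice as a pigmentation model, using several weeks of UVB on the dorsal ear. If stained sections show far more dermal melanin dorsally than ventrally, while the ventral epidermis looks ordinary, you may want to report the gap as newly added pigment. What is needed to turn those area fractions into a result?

Possible cause: Part of the gap may come from a decrease on the pale side. In young female C57BL/6J mice, repeated dorsal UVB takes shaded dermal melanin below the unirradiated value while raising it on the exposed side. The shaded epidermis shows no detectable change, so its ordinary appearance rules nothing out. The effect isn't established in males or other strains, and you should test for it in yours.

Check: Obtain ears from matched C3H males given the same depilation and anaesthesia without UVB. Stain them together with irradiated ears, and quantify the two skin layers separately on each side. If ventral dermal melanin is lower after irradiation, the gap overstates the gain.

Fix: Recalculate the dorsal effect against dorsal skin from the unirradiated males, and report the ventral effect against their ventral skin. Compare dorsal-plus-ventral totals between groups before describing a net increase.

If you have no suitable controls, report the gap only as asymmetry, and include unirradiated males in the next run to measure the gain.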